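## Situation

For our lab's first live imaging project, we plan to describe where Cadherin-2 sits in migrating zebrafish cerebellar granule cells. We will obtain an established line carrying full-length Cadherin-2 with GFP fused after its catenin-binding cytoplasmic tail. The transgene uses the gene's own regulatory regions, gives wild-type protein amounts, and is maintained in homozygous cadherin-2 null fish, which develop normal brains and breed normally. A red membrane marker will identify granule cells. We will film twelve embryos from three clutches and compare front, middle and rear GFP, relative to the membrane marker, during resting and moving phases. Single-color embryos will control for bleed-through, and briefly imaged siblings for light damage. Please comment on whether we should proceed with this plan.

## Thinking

The plan depends most on the GFP signal representing where functional Cadherin-2 normally sits. The plausible way for that to fail is that a tag beside the cytoplasmic tail disturbs catenin binding or trafficking, leaving a fluorescent protein in the wrong place while untagged protein does the work. In this line, however, there is no untagged protein. Loss of cadherin-2 is known to disrupt the zebrafish nervous system severely, and these null fish develop normal brains and breed with the fusion as their only source. A subtle change in turnover remains possible, but serious mislocalization fits that rescue poorly.

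Excess protein could also fill sites that the native molecule rarely occupies. Native regulatory regions and wild-type protein amounts leave little support for that explanation.

An apparent concentration at the front or rear could instead reflect folded membrane or changing cell shape. Measuring GFP relative to a membrane marker addresses this directly. Leakage between channels and altered behavior under illumination each already have a suitable control.

Neighboring cells also express Cadherin-2, and light microscopy cannot separate two apposed membranes. Some signal at a contact will therefore belong to the partner cell. This would matter for a claim about the number of molecules in one cell's membrane. The stated aim is to describe where the protein sits around a migrating cell, and because Cadherin-2 binds its counterpart across the gap, concentrations at contacts probably involve both cells and belong in that description. Following the same cells through rest and movement also helps distinguish a pattern that tracks their behavior from bright surroundings. This limit of resolution does not justify adding transplantation to a first descriptive project.

Twelve embryos from three clutches provide reasonable replication for finding a consistent pattern, and the plan makes no claim that the pattern causes movement.

On balance, the case for a faithful reporter is much stronger than the case for a misleading one, and confidence in the design is high. The project should proceed as written.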